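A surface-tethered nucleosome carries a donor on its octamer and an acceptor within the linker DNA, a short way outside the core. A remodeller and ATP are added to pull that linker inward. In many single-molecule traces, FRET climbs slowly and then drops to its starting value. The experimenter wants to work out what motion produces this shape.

The acceptor must enter the tightly wrapped core. If it jams and the DNA slips back, FRET rises and resets. Binding without ATP can also give about half the rise and equally frequent resets. Shape therefore cannot establish motor activity.

Jamming predicts less product, so compare entry-labelled, exit-labelled and unlabelled nucleosomes in a native-gel sliding assay, using product intensity divided by total nucleosome intensity. An entry-label deficit means resets may be failed attempts.

Binding needs no hydrolysis, so credit the motor only with the excess over enzyme-only and non-hydrolysable analogue recordings. Evidence for jamming is limited and mixed, so test your construct.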